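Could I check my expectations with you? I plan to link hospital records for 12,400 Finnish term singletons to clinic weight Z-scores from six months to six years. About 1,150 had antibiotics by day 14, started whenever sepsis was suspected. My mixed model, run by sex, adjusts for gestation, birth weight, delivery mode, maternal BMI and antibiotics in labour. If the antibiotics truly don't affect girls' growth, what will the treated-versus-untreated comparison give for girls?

Treatment was for suspected sepsis, so your exposed group includes the infected babies, and illness itself might affect weight. But you have 9% treated, whereas proven sepsis affects roughly one or two per thousand term newborns. Most will have had precautionary treatment, and infected term babies generally recover their growth before six months. Even if a tenth carried a lasting deficit of 0.3 Z, the group mean would shift by only 0.03. With perhaps 500 treated girls, your 95% interval will be roughly 0.1 either way, so that would barely register. I'd expect an adjusted difference close to zero for girls, with an interval that most likely includes it.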